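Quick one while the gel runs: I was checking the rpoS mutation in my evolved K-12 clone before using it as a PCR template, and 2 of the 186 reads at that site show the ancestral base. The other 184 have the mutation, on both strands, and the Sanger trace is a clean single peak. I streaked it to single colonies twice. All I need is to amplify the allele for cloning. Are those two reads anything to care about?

No, go ahead and amplify it. Two reads out of 186 is about 1%, which is compatible with ordinary sequencing error or a little index misassignment, particularly if the ancestor or other lines shared the run. Two rounds of single-colony purification, 184 mutant reads across both strands and a clean Sanger peak are good evidence that the clone is what you think it is. There's no need to restreak or resequence.

Even if those reads came from real ancestral molecules, each plasmid clone captures a single copy, so about 99 in 100 would still carry your mutation. Use a proofreading polymerase for 25 to 30 cycles, pick two or three transformants and sequence the whole insert, as you would anyway to catch PCR errors. That also confirms the allele.

If you want expression from the native promoter, remember that the main rpoS promoter lies within the upstream nlpD gene, so the amplicon needs to include that region. It's also best to work from your frozen stock or a fresh colony, since rpoS readily picks up further mutations in old stabs and prolonged stationary cultures.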